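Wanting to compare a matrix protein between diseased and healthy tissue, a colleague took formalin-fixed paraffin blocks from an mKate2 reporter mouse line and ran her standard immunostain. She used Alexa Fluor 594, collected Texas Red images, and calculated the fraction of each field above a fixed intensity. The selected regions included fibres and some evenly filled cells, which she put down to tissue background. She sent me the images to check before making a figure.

I replied that the filled cells might be the reporter itself. Paraffin processing can leave mKate2 fluorescent, and her filters collect it together with the dye. Every bright reporter pixel outside the true stain adds area, potentially multiplying the result where expressing cells are common.

I asked her to dewax and rehydrate spare reporter-positive and reporter-negative sections, matched for disease and processing, and add only DAPI. She should view all planned channels with exposure and display held constant. Additional signal in the expected cells would indicate mKate2. This check matters because survival rests on qualitative airway observations, and her fixation or retrieval might diminish it.

The main repair is to stain new sections with Alexa Fluor 647 and excite near 640 nm. Her controls should set a threshold at which the reporter alone contributes virtually nothing, and stained reporter-negative tissue should confirm specificity. I advised against salvaging the old images, since raising the cutoff loses equally bright fibres and masking cells can remove the matrix beside them.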